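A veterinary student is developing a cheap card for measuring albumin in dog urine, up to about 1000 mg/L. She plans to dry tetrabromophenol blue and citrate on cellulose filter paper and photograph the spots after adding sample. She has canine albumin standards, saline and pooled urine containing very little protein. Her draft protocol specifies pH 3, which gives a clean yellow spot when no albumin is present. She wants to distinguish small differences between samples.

Question 1. Where should her optimisation begin, and why?

Answer. She should begin at pH 4, drying 100–250 mM citrate and 5–10 mM dye separately. A yellow blank does not guarantee sensitivity. On paper, going one unit above the conventional pH can double or triple the slope, possibly because the wet spot's pH differs from the stock's.

Question 2. How should she confirm the choice?

Answer. She should calibrate at pH 3, 4 and 5 in triplicate in one session, reading the red channel after 15 minutes. She then compares slope, linear range and detection limit (3.3 times the intercept's standard deviation divided by the slope magnitude). This check matters because the starting values rest on limited evidence with bovine albumin.

Question 3. Is the strongest buffer safest for urine?

Answer. Not automatically, because excess citrate can halve the slope. Too little, however, lets urine override it and read falsely high. She should compare standards in saline and urine. If they disagree, she should try 500 mM at pH 4 or return to pH 3, then verify accuracy with spiked urine.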